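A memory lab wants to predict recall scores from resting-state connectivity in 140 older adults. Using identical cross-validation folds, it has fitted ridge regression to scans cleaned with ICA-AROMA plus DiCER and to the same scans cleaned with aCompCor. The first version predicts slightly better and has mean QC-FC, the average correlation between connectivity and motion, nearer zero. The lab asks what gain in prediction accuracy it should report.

Accuracy depends on connectivity, connectivity on DiCER's regressors, and those on a randomly initialized ICA. DiCER amplifies that randomness, which survives pooling across participants. Hence observed gain = expected gain + run error. Accuracy may shift by a few hundredths in r, and mean QC-FC by about a tenth, though evidence is sparse. Reshuffling folds leaves the ICA untouched. To expose the error, repeat everything from ICA through prediction about ten times with new seeds and unchanged folds. Report the mean and range of both gain and QC-FC. If the gains straddle zero, the advantage depends on the run.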